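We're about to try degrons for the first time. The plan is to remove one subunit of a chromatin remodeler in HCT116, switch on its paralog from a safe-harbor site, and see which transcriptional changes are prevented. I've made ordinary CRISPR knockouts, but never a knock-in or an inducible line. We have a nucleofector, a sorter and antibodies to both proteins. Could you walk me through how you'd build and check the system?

I'd use dTAG on the endogenous subunit and a doxycycline-inducible paralog at AAVS1. Allow three to four months.

- Choose the terminus using structures or published functional fusions. Build a donor carrying FKBP12 F36V, a 2A-linked fluorescent marker and 500 to 800 bp arms, with the guide site destroyed.
- Nucleofect with Cas9 RNP, sort single positive cells about a week later, and confirm tagging of every allele by PCR, sequencing and blot. Keep two or three clones.
- Compare untreated clones with parental cells for protein level, growth, complex assembly and transcription, since tags can impair function.
- Try 50 to 500 nM dTAGV-1 over 1 to 24 hours, aiming for over 90% loss, including from chromatin.
- Insert an all-in-one Tet-On cassette carrying the paralog. Keep it untagged and follow it with your antibody, since even a tag that spares its usual job might stop it covering for the missing subunit. Make a matched line expressing the original subunit as your full-rescue benchmark. Titrate doxycycline from 10 to 1,000 ng/mL, check incorporation by co-IP, and stain for patchy silencing.

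For the experiment, induce for 24 hours, then degrade. Compare vehicle, each drug alone and both in triplicate, using nascent RNA at 2 to 6 hours for direct effects.

If degradation is poor, switch termini or try AID2, which also needs OsTIR1 F74G. Before ordering anything, check both genes in DepMap, because HCT116 carries many mutations.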